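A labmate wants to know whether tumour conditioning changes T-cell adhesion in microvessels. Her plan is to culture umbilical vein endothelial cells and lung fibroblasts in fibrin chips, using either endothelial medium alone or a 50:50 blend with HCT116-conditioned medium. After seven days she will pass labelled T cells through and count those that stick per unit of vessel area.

Set the dose by day-seven perfusion before using any T cells. She should compare dextran flow and diameter in a few chips each at zero, one-third and one-half conditioned medium. Her 50:50 blend produces highly abnormal networks that perfuse inconsistently, an effect observed but not quantified. Low counts could then mean that few T cells ever arrived.

At one-third, vessels are around 1.5 times control width and still carry flow. She should plan on that fraction and proceed once the dextran confirms it.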